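A soil ecologist would naturally assume that less soil-derived carbon dioxide means slower decomposition. Yet added sugar can reduce that gas while increasing nitrogen release. Microbes may be burning the sugar for energy while continuing to digest organic matter for its nitrogen.

A pharmacologist likewise expects blocking the proteasome, which destroys proteins, to make an introduced protein accumulate. Long, strong treatment can lower it instead, because its messenger RNA declines for reasons still unknown.

Each treatment alters an input to the signal that was assumed to be constant.

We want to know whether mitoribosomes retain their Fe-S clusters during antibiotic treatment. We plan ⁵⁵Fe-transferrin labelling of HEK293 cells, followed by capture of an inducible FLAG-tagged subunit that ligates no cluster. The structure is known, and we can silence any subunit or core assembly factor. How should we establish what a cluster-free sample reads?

Silencing the core factor ISCU2 looks convenient, but it also changes an input.

| Treatment | Intended target | Also changed |
|---|---|---|
| Sugar | Decomposition | Possibly the fuel respired |
| Proteasome inhibitor | Protein destruction | Transcript supply |
| ISCU2 siRNA | Cluster synthesis | Iron supply |

The first two read low. The direction here comes from iron biology: depleted cells import more and accumulate it in mitochondria, probably as aggregates that reach the resin. The supposed zero could exceed the untreated sample, making any estimate of retention meaningless.

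Expect that ISCU2 depletion may raise counts despite real clusters. Experience is mixed, so pilot lysate and control-resin counts before relying on it. Build the reference instead by depleting the ligating subunits of every cluster, which can remove the signal without changing cellular iron. Measure background with an unrelated, identically tagged mitochondrial protein, and divide resin counts by input protein. Require similar lysate ⁵⁵Fe per milligram in all conditions, including the antibiotic, and blot for bait and partners, since assembly may suffer.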